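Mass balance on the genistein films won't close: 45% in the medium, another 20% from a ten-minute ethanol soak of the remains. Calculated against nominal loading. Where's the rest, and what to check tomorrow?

Most of the missing 35% is probably still in the remains, since ten minutes in ethanol may barely penetrate the polymer. The other strong candidate is that the films never held the nominal dose. Tomorrow I'd check these in order:

- Assay three unused, weighed pieces from different parts of the cast. Cut them up, swell them in a little water, add DMSO or ethanol to about 80%, and sonicate for 30 minutes. Repeat until the extract is negligible. If they contain about 65% of nominal, your balance already closes and the loss was in preparation.
- Extract the remains the same way, overnight if they stay intact. If you've discarded them, repeat one release run.
- Rinse the vessel, holder and filters with ethanol and assay the rinses. Genistein is poorly water soluble and can precipitate or adsorb, especially on nylon filters.
- Correct for drug removed in earlier samples, and match the standards to each solvent and pH, because genistein's UV spectrum shifts as it ionises.

Spike a blank film with a known amount and take it through the extraction too, aiming for 95 to 105% recovery. If a gap remains, hold a standard in medium for the full run and check for degradation by HPLC. From now on, report release against measured content.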